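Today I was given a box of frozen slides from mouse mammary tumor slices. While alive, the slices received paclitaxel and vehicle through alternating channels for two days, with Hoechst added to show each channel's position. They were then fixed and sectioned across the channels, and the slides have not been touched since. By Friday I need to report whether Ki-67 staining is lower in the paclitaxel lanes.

A rushed result could count tissue outside the lanes as lying within them. Hoechst that stayed put through fixation can spread to every nucleus once I add buffer, even for a preliminary look. So I will warm the slides in a closed container with desiccant, air-dry them in the dark and image the lanes on the bare, dry sections. Afterward I will stain Ki-67, align by edges and holes, and compare equal strips positioned from the dry images. The evidence for spreading is only qualitative, so I will check a spare section both dry and wet.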